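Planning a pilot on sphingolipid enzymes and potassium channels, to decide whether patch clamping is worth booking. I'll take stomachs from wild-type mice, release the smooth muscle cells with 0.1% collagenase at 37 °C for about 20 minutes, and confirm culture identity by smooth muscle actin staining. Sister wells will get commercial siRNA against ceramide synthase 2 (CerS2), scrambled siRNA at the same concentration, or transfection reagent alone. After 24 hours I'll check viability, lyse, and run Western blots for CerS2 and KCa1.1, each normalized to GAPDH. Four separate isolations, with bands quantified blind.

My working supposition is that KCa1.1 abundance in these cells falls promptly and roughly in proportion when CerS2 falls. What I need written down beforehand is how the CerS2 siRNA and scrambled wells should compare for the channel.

If the supposition holds, KCa1.1 relative to GAPDH should be lower in the CerS2 siRNA wells than in the scrambled wells, by about the same fraction as CerS2 protein. For example, a 50% fall in CerS2 should give roughly half the channel signal. Scrambled and reagent-only wells should look alike, with similar viability throughout.

The prediction follows the protein loss actually measured at 24 hours, so I'll compare the two siRNA-to-scrambled ratios within each of the four isolations. If CerS2 has barely fallen, the supposition has not been tested. If it falls clearly and the channel holds steady or rises, the supposition is wrong as stated.

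Could other ceramide synthases shift too, through off-target silencing or compensation? They could, but to erase the predicted drop they would need an opposing effect of similar size within a day, and nothing here suggests one. They bear on the eventual mechanism more than on this comparison. A consistent fall in both proteins would be enough reason to book the patch clamping.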